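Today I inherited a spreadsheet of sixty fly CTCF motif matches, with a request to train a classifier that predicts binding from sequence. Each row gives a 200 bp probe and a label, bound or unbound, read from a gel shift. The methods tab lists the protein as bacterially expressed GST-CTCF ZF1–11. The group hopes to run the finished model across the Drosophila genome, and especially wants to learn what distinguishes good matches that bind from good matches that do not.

The entry "ZF1–11" tells me these labels came from the zinc fingers alone. That domain can fail on sequences that intact Drosophila CTCF binds, so my model could end up learning the fragment's shortcomings. I will relabel the unbound rows as unresolved and ask for them to be rerun with full-length GST-CTCF, which bacteria can produce in working form. Any that shift become positives, provided the GST-only and unrelated-DNA lanes are clear. A row becomes negative only after staying unshifted over a range of protein amounts that shifts a known site. Training waits for those labels.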